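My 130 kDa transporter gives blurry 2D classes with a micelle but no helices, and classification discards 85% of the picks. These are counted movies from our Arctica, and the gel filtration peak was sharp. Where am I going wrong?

Most likely the ice is too thick, leaving only the micelle to drive alignment. I'd work through these in order:

- Reclassify particles from the thinnest ice, with CTF fits better than 4 Å. If helices appear, recollect there at about 0.9 Å per pixel and 50 to 60 e/Å².
- Classification may be discarding good particles. Try 100 to 200 classes, a mask just beyond the micelle and more iterations, or go straight to multiclass ab initio extending to 6 Å.
- Many picks may be empty micelles, which barely register at 280 nm. Compare a buffer-only grid, reduce the detergent and use a 100 kDa concentrator.

If it stays featureless, lock the conformation with an inhibitor and add a rigid Fab to align on.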